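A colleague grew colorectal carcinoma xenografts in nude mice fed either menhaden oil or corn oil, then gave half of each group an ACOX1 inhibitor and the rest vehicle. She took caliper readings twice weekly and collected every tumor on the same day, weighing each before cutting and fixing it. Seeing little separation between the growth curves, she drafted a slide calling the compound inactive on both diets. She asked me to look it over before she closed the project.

Her conclusion needs to wait for the paraffin blocks. With a diet rich in fish oil, blocking ACOX1 can remove cancer cells while the lump stays the same size, apparently because fluid, dead tissue and perhaps stroma take their place. Calipers count all of that as tumor, and weight probably misleads too.

She should cut at least three evenly spaced levels per tumor, stain for pan-keratin, vimentin and nuclei, and map necrosis on adjacent H&E. Above all, she must scan entire sections, torn ones included, because choosing well-preserved fields throws away the response. Working blind with fixed thresholds, she should score only keratin-positive cells with intact nuclei outside necrosis, omitting skin.

Their area divided by total tissue area, including necrosis and stroma but not holes, is the viable fraction. Multiplying by drained weight gives burden. She has only intact weights, so her estimate will overstate burden in wet tumors.

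Evidence for this effect is limited, and her reanalysis will be exploratory. A repeat should prespecify viable burden, record drained weights and compare drug with vehicle within each diet.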